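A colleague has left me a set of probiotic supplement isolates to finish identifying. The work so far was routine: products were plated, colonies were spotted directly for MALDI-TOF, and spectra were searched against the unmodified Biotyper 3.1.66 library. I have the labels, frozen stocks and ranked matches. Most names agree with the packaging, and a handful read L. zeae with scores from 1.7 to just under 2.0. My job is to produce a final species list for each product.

Each of these names arises when software compares a smear's protein peaks with stored spectra and reports the best fit. Close relatives have similar peaks, smears vary, and commercial strains may be missing from the references. Any of that might push an isolate toward the wrong entry, though the cause isn't proven.

So I can't assume that L. rhamnosus, with its thirteen entries, always finds itself. In this setup it is the most probable identity of my weak L. zeae isolates, even though kinship alone would send me to L. casei.

I'll respot them with 70% formic acid, then begin with an L. rhamnosus PCR. It must amplify my L. rhamnosus control and leave L. zeae, L. casei and L. paracasei blank. Positives get an independent assay. Negatives, provided their DNA amplifies, move on to L. casei and L. paracasei tests and then to genome sequencing if needed.

A label listing L. rhamnosus would add support. Still, the basis for my expectation is slim, so these isolates stay provisional until I've confirmed them.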